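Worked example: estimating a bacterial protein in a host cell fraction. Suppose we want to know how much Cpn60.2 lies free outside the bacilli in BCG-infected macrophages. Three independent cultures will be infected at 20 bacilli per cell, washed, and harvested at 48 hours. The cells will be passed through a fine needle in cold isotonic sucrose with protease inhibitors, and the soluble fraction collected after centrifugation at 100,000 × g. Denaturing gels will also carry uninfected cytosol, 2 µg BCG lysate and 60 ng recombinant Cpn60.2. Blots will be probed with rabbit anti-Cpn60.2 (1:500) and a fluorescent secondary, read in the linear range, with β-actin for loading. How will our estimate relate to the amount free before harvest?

My first concern is that harvesting could release Cpn60.2 from the bacilli. It is an abundant protein, so if the free pool were only a few percent of the total, breaking a few percent of the bacteria would matter. But mycobacteria are tiny and have exceptionally tough walls, and opening them efficiently takes bead beating, sonication or a pressure cell. Needle passage in cold isotonic sucrose is gentle enough to spare most mitochondria. I would expect negligible bacterial breakage and little stripping of surface protein without detergent, with intact bacilli going into the pellet. Adding washed BCG to uninfected cells just before homogenisation would check this.

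I also wonder whether the antibody recognises host Hsp60, a homologue of similar size that could leak from damaged mitochondria. To mislead me, it would have to give a substantial band in infected cytosol while remaining undetectable in uninfected cytosol. That is unlikely with the same gentle processing, so the planned control addresses it well.

Then I consider what the spin leaves behind. Cpn60.2 bound to organelles or enclosed in intact phagosomes will pellet, as will any in unbroken macrophages. Unbroken cells mainly reduce yield, which normalising to soluble actin largely corrects. The organelle-associated protein is outside the soluble pool being measured, so I would simply avoid calling the result total export.

I therefore expect the estimate to approximate the soluble Cpn60.2 already outside the bacilli at harvest, without substantial inflation from lysis. Within the linear range, the amount per lane is 60 ng multiplied by the ratio of the background-corrected sample signal to the recombinant signal. I would scale that by the fraction of extract loaded and the proportion of macrophages broken to obtain the amount per culture. It will not distinguish active export from release by bacteria that died during the 48 hours.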